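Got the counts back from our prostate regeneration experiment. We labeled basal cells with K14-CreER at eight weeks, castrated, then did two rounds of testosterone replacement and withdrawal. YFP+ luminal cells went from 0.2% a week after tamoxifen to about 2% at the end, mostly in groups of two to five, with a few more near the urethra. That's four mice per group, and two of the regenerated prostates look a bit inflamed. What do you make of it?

This most likely reflects a small, real basal contribution to the luminal layer, which can occur during prostate regeneration. I'd check three things before calling it normal regeneration:

1. Inflammation promotes basal-to-luminal differentiation. Plot each mouse separately and map clusters against CD45 staining. If the inflamed pair drives the increase, suspect prostatitis.

2. The initial 0.2% could have expanded, though that requires outgrowing other luminal cells tenfold. More clones per lobe favors new conversion, whereas only larger clones favors expansion. YFP+ cells coexpressing p63 and K8 would support conversion.

3. The periurethral region is rich in basal and luminal progenitors, so score it separately.

Four mice can't separate these well. Repeat with six to eight per group, including age-matched intact and regenerated no-tamoxifen controls, and collect a group after one cycle.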